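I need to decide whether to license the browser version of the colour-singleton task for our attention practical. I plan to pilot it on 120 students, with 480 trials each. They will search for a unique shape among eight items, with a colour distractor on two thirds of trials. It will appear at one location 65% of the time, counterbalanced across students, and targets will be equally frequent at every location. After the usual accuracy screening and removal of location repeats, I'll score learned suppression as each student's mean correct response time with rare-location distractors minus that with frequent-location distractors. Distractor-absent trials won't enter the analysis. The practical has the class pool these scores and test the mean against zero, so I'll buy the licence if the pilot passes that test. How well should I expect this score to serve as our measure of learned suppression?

Your two means will contain different target positions, because a target can't occupy the distractor's place. When the distractor is at the frequent location, the target is never there. When it is at a rare location, the target sometimes is. If students suppress that location, those targets should be found more slowly, so your score will combine easier rejection of distractors with harder selection of targets.

That would matter if you wanted a pure estimate of reduced distractor interference. For your practical, though, both parts follow from suppression of the same location and push the score the same way. If students learn nothing about that location, neither should appear, so I wouldn't expect this to create a positive class result from nothing.

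The more worrying alternatives are covered. Distractors repeat their position much more often at the frequent location, but removing repeats takes out the immediate priming advantage. Some influence of earlier trials may remain, though I would expect it to be small. Counterbalancing stops an inherently easy or difficult screen position from driving the mean, and equal target frequencies mean students can't simply learn that targets are scarce there overall. Browsers and keyboards add different delays, but each student's delay should largely cancel in the subtraction. Leaving out distractor-absent trials is also fine, since subtracting the same baseline from both means would change nothing.

You will have about 208 frequent-location and 112 rare-location trials per student before exclusions. The unequal counts affect precision without biasing the means. If, for illustration, scores had a standard deviation of 50 ms across students, 120 students would give a standard error below 5 ms, and a class of 30 about 9 ms. An effect of a few tens of milliseconds should therefore show clearly in the pilot and usually in a smaller class too. Individual scores will be much noisier, but your exercise only asks about the pooled mean.

I am fairly confident that this score will serve you well for that purpose. Run the pilot as planned, and buy the licence if the mean is reliably above zero.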